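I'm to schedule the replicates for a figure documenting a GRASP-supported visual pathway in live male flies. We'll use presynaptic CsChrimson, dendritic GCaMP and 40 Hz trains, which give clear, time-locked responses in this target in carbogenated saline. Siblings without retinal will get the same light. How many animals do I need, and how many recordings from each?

The flies might see the red light, but the siblings will reveal any response due to that. I am also probing one input inside an active network, where opposing inputs can cancel it. In a fly brain, inhibition can make a real connection look dead, and silence would oblige me to schedule a second recording in picrotoxin and CGP54626.

That mistake requires a missing response, however, and these dendrites answer these trains in plain saline. Whatever inhibition is present leaves the pathway visible.

I'll book fifteen flies per group, each for one drug-free recording of four 5 s trains, 20 s apart. I'll average the trials within each fly and compare the groups by a Mann-Whitney test.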